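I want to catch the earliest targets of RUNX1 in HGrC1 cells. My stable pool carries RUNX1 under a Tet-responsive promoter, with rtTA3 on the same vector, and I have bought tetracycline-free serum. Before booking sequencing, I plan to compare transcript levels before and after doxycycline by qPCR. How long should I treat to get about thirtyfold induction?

Move to a cumate switch or a tTA-free host for this experiment. HGrC1 expresses tTA from its Tet-Off immortalization, so RUNX1 is probably already on, and your new serum will keep it on. Doxycycline just substitutes rtTA3 for tTA, making thirtyfold unlikely at any time.

That limited gain is predicted from the mechanism, so check treated and untreated wells at 0, 24 and 48 hours. Calculate 2^(untreated ΔCt − treated ΔCt), with ΔCt as transgene minus reference Ct. Abundant transcript with a ratio near one means you have no uninduced sample.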